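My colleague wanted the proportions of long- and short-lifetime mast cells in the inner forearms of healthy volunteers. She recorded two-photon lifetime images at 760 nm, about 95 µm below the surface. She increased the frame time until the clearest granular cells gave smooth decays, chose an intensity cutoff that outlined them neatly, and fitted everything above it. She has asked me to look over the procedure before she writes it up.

Tuning on the clearest cells is customary, but here it favors the short-lifetime group. In living dermis those cells are roughly 2.5 times brighter than long-lifetime cells, the reverse of unsensitized cultures, so her long-lifetime proportion is probably too low. She should measure binned counts from faint, granular, long-lifetime cells in collagen gaps and set the cutoff to include them. At unchanged, safe power, she should multiply the frame time by required photons divided by those counts. If rescanning this way raises the long-lifetime proportion, the original procedure was missing cells.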